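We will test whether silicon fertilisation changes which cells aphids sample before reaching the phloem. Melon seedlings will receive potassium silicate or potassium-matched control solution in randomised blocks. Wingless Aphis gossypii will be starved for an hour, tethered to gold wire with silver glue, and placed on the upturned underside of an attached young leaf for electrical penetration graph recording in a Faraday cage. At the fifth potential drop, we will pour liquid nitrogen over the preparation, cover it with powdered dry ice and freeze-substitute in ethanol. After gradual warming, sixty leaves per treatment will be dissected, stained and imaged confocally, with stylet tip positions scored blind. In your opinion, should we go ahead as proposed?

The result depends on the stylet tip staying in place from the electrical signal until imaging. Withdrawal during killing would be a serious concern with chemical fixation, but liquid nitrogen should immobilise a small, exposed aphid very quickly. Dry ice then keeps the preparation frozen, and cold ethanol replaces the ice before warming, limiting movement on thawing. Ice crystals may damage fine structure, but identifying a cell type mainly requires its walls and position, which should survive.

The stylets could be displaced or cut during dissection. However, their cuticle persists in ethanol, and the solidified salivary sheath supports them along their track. That helps only if they are still in the leaf when it freezes. Could the nitrogen move the aphid before immobilising it? It arrives as a falling, boiling stream, and this very light insect stands fully exposed with a wire glued to its back. Knocking it off could drag the stylets out, leaving well-preserved tissue with no tip to score. Extra leaves would not remove that cause. The cold must reach the stylets without the stream striking the insect, which a thin blade should allow.

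I would therefore invert the leaf once the aphid has gripped, with its tether anchored to the same holder, and pour onto the upper face while it hangs underneath. Some losses are still likely, so I would measure stylet retention in a pilot before settling on sixty leaves.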